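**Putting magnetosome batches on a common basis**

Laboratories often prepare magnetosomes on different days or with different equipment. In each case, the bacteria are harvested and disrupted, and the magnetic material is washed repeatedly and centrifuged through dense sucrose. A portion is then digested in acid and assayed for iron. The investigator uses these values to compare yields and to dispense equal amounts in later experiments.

Measure the completeness of lysis in every batch before treating its iron as magnetosome mass. Count cells before and after disruption with a membrane-permeant DNA stain, and record the fraction left whole as u.

Purification alone is insufficient because intact cells are magnetic and can also cross a 60% sucrose cushion. Magnetite may represent only a quarter to a little under half of their iron. Since the remainder washes away only from broken cells, a less effective extraction can return a higher reading.

The expected ratio of measured iron to free magnetosome iron is 1 + k × u / [f × (1 − u)]. In the absence of measurements, assign 0.25–0.45 to f, the magnetite fraction, and 0–1 to k, the recovery of cells relative to free particles. Equal recovery implies an overstatement of roughly 25–45% at 90% lysis and a few percent at 99%. Differences within the calculated range do not establish better yield.

These figures rest on a mass balance with limited direct evidence, so inspect many electron microscopy fields at low magnification. Where cells remain, sonicate or homogenize and purify again before assaying.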